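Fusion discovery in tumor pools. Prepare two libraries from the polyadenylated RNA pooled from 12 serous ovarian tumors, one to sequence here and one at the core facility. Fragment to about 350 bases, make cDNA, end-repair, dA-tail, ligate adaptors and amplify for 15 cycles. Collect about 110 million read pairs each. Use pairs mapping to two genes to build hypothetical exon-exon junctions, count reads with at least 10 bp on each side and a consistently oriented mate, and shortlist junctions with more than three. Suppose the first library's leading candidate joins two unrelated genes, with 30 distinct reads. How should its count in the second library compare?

Let's start with what the two libraries share. They draw on the same RNA pool, with the same protocol and depth, so a junction present in that RNA should be sampled at about the same rate. Pooling dilutes a fusion carried by one tumor, but it does so equally in both.

Could our 30 reads have been manufactured in the first library? Unrelated cDNA fragments do occasionally ligate, although dA-tailing suppresses this. Those accidents are scattered over an enormous number of gene pairs and breakpoints. To explain our candidate, about 30 independent events would have to join the same two genes precisely at the same exon boundaries. PCR could copy one accident, but its copies would share endpoints, and our reads are distinct. Random ligation might contribute to the bottom of the shortlist, but it is very unlikely to explain this count.

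What about misalignment or sequencing errors? A 10 bp overhang is weak evidence alone, but we have many distinct reads with consistent mates, and unrelated genes offer less scope for confusion than paralogs. Random base errors will not repeatedly build the same junction. A shared repeat could still mislead the aligner, so we would inspect the longer overhangs before calling it a true fusion. However, that error would recur in the second library, so it would not change our prediction.

Finally, we picked the leader, which favors a count that fluctuated upward. Sampling noise on 30 is about 5.5 reads, so that should cost us a few reads at most in the typical case.

We should therefore expect a similar count in the second library, roughly 15 to 45 allowing for noise in both measurements, and perhaps slightly below 30. The candidate should comfortably pass the cutoff of more than three reads again.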